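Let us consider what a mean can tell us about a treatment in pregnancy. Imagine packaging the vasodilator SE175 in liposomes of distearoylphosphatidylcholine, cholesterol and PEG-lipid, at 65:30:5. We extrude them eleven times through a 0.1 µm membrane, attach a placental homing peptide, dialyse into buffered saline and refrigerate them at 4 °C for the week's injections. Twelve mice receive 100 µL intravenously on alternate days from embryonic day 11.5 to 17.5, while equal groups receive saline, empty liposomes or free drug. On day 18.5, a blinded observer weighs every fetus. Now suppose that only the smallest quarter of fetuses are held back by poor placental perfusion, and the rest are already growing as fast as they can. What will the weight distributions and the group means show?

Your prediction depends first on the drug arriving. Extrusion and dialysis work best with fluid lipids and water-soluble cargo that cannot cross the bilayer. DSPC needs extruding above its transition near 55 °C, but that is routine, and with cholesterol it makes vesicles that should keep well for a week in the cold. SE175 is more lipophilic than the classic cargo, so some could escape during dialysis or transfer to plasma proteins. Losses would have to leave the placental dose ineffective to erase the response. Partial loss would mainly shrink it, and measuring intact drug in the first and last doses would check preparation and storage.

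Comparing means carries its own assumption, since it works best when treatment shifts everyone similarly. Your fetuses lack that property. As a rough illustration, if the smallest quarter gain 0.12 g and the others gain nothing, the overall mean rises by 0.03 g, under 3% of a typical 1.15 g fetus. With a standard deviation between litter means of roughly 0.07 g, twelve dams per group give a standard error for the difference of about 0.03 g. A useful rescue could easily be statistically invisible.

Given effective delivery, I would expect the targeted group's lower tail to move up towards the main body of the distribution, with fewer very small fetuses and a narrower spread. The upper end should stay put and the median should change little. The mean will rise by a quarter of the average gain in responders, quite possibly without reaching significance. Saline and empty liposomes should look alike, while free drug will probably do less than targeted drug. Prespecify the tenth centile, or the proportion below a fixed control-derived threshold, and analyse it with litter as the cluster, because a nearly unchanged mean would not show that treatment failed.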